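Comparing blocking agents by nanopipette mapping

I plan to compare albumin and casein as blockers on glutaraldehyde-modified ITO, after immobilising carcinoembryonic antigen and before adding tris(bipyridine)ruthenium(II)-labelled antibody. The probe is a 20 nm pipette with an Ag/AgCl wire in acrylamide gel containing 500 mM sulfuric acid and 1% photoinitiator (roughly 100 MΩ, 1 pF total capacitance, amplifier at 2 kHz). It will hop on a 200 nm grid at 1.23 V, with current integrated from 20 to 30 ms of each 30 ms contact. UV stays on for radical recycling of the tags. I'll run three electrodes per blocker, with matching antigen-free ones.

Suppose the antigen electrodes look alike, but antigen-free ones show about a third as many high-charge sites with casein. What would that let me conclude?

A high-charge site should mark labelled antibody, provided that the charge comes from the tags. Each landing also produces a charging transient, which could differ between albumin and casein films. However, 100 MΩ and 1 pF give a time constant of about 0.1 ms, and the 2 kHz amplifier settles within roughly a millisecond. Your window opens at 20 ms, about 200 time constants after contact, so that transient has gone while recycled tags are still delivering current.

The antigen electrodes tell you how to read the difference. If casein simply insulated the surface or hindered recycling enough to hide two thirds of the sites, it should also have lowered their signal. Their similarity, assuming that they sit clearly above the blanks, indicates that antibody still reaches the antigen and remains detectable under both blockers.

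A 20 nm tip on a 200 nm grid samples roughly 1% of the area, equally for both groups, so the counts give a fair relative density. Use one charge threshold throughout, and treat the three electrodes as the replicates when estimating uncertainty.

If the difference is consistent across electrodes, you can conclude that casein is the better blocker for this assay. It leaves about a third as many detectable nonspecific antibody sites with no apparent loss of specific signal, improving the ratio of signal to background counts roughly threefold.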